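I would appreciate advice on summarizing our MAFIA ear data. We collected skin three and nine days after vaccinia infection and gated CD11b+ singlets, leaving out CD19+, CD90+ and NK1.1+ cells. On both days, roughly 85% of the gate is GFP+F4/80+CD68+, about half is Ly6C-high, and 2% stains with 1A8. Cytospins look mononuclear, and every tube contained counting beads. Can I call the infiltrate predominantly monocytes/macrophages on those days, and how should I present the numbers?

Go ahead and count your GFP+F4/80+CD68+ gate as monocytes/macrophages on both days. That label becomes unsafe when inflamed skin contains many Ly6G+ cells, which can share all three markers and mononuclear morphology despite probably not deriving from monocytes. But 1A8 is the Ly6G-specific antibody, and it marks only 2% of your cells, even on day nine, when such cells might have dominated. At worst, your 85% would become 83%, which leaves the conclusion intact.

The rest is routine. Set the positive boundaries with fluorescence-minus-one controls and apply them consistently. For each sample, calculate cells per ear as gated events divided by bead events, multiplied by beads added, and divided by the fraction of the ear digest that you stained. Plot each mouse as one point, showing both absolute number and percentage of the CD11b+ gate at each harvest.

Put the gating plots, including Ly6G, in the supplement. You can write that the CD11b+ infiltrate was predominantly monocytes/macrophages on days three and nine, with no further animals needed.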